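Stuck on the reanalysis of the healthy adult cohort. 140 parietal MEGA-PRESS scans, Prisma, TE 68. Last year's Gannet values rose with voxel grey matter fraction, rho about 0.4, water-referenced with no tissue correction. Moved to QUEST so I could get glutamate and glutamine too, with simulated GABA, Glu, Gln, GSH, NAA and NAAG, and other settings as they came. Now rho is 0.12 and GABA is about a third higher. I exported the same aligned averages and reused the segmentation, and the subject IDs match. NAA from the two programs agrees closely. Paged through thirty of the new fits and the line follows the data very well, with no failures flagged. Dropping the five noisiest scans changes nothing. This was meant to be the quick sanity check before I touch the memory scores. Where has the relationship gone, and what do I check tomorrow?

My best bet is the missing macromolecule component, roughly half of Gannet's GABA+. Without it, default QUEST can broaden GABA over both the macromolecules and a feature at 3.2 ppm, often prominent on Siemens. The fits look beautiful, but GABA is inflated and tracks grey matter poorly.

Tomorrow, overlay the mean data, GABA component, any background and residual, and see whether GABA spreads over 3.2. Then refit thirty scans spanning the grey matter range with an added 3.0 ppm Gaussian (14 Hz wide, two protons). If summed GABA plus macromolecules avoids 3.2 and tracks Gannet, rerun all 140 and recheck rho, even if residuals grow.

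If not, constrain GABA's linewidth to follow NAA's, cap the Gaussian's width and vary QUEST's background truncation, keeping the background from rising under 3.0. Editing efficiency and macromolecule scaling factors could explain the higher mean, but cannot change rho.

Failing that, keep Gannet for GABA+ and QUEST for Glx, deciding before opening the memory scores.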